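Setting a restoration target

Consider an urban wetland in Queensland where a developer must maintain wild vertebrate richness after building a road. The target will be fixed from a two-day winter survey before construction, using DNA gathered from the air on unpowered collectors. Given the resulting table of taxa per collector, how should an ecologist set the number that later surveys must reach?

The target is the count of distinct wild taxa across collectors, so weak sampling sets a lenient standard. Dry cotton gauze extracted with DNeasy Blood & Tissue reveals roughly twice as many vertebrate taxa as smaller, differently mounted paraffin gauze with Zymo Quick-DNA. Cotton's lead largely disappears if it too is extracted with Zymo. Upgrading methods after construction could therefore conceal a real decline. Treat the count as a minimum, and require cotton, Blood & Tissue, both Mamm02 and V12S-U, and a fixed number of collectors, preferably above twelve, in every survey.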